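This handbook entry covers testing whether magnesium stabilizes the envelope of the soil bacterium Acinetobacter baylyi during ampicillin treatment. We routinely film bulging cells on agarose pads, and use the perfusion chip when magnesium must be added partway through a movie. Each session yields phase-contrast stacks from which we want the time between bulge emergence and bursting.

1. Pair every magnesium run with an unsupplemented chip run, matching flow rate, ampicillin and medium switch. Gentle perfusion can itself prolong bulge lifetimes, so a pad baseline could give magnesium undeserved credit.
2. Acquire frames at most two seconds apart, and time from a fixed radius, such as 0.2 μm, to rupture. This keeps sessions comparable.
3. Log detachment whenever a bulge shows a gap or moves independently, then follow bulge and cell separately. Freed bulges can persist because they escape the growth that causes bursting.
4. Censor bulges that wash away or remain at the end, because their rupture was never seen.
5. Treat detachment as a competing outcome, reporting its frequency and lifetimes with and without it. Exclusion alone selects against long-lived bulges.
6. Compare runs using bootstrap intervals and distribution-free tests, because lifetimes tend to be skewed.
7. Examine the longest radius traces for plateaus after separation. The flow effect comes from limited E. coli evidence and may not apply if A. baylyi bulges stay attached.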